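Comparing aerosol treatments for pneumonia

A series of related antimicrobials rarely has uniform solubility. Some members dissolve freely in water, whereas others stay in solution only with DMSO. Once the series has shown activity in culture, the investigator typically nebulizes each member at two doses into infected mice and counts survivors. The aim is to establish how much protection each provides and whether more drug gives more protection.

A shared solvent does not cancel out if its effect depends on dose. DMSO may abolish the high-dose benefit of soluble silver compounds, making less drug look better. Because the evidence is slim, measure this in your own system.

Give soluble compounds in water, reserve minimal DMSO for the rest, and include a simultaneous infected sham for each vehicle. Also give the soluble compounds in DMSO as bridging arms, especially at the high dose. For each dose, calculate (treated − sham survival in DMSO) − (treated − sham survival in water). Rank across vehicles only if the confidence intervals exclude a meaningful difference.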